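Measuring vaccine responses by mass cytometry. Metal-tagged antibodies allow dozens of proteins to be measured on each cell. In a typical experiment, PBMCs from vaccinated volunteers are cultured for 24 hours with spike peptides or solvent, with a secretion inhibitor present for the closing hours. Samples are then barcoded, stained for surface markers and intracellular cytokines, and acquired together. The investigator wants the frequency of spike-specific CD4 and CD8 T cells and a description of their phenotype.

Exclude MAIT, γδ and NK cells before defining CD4 and CD8 populations or clustering the responders. During a day of culture, IFN-γ from peptide-specific T cells activates these lineages, which can come to account for most IFN-γ+ cells. This happens in the well, so changing the detector does not avoid it. Solvent subtraction fails because the control contains no peptide response to start the process, and CD69 cannot discriminate because bystanders also acquire it. The CD8 result is most exposed, since most MAIT cells express CD8. Left in, they both raise the count and lend their phenotype to the supposed memory population.

1. Include CD3, CD4, CD8, TCRγδ, Vα7.2, CD161 and IFN-γ in the panel. If the design is still open, shorten stimulation to about eight hours.
2. After normalisation and debarcoding, remove beads and select intact, live single cells.
3. Retain CD3+ cells, thereby removing NK cells.
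4. Remove TCRγδ+ cells.
5. Remove Vα7.2+CD161-high cells. Use the combination, since each marker also occurs on some conventional cells. The rarer Vα24-Jα18+ invariant NKT cells may be removed too.
6. Divide the remainder into CD4+ and CD8+ subsets, and gate IFN-γ+ cells within each. Use these events for phenotyping.
7. Divide each IFN-γ+ count by its conventional parent count, then subtract the corresponding solvent fraction.

To verify the analysis, assign all IFN-γ+ events to lineages and compare each donor's frequencies before and after exclusion. MAIT abundance should be similar in peptide and solvent samples, and a deficit suggests escape through marker downregulation. If uncertainty persists, add blocking anti-CD119 (IFN-γ receptor 1) at 10 μg/ml before the peptides, with an isotype control in parallel. Bystander IFN-γ should decline while the conventional response remains.

The onset between eight and 24 hours is poorly defined, as is the magnitude for antigens other than spike. A short time course in several donors will establish both for a new protocol.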